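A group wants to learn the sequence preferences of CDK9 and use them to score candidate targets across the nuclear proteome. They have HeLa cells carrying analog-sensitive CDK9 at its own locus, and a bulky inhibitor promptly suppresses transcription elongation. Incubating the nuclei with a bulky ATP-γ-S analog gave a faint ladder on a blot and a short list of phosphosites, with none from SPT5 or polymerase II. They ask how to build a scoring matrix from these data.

Most people would align the sites and count residues, but consider how a site enters that list. At low conversion, its signal is roughly

S ≈ r × k × E × U × t,

where r is detection efficiency, k is catalytic efficiency with the analog, E is active kinase, U is unphosphorylated substrate and t is time. Only sites above the detection limit appear. Inhibition requires merely that the drug block whatever kinase exists, so it can succeed while E × U is too small for mapping. The missing known substrates suggest this, and the matrix would reflect a few easily detected peptides.

Either E or U could be limiting. Raising U by inhibitor pretreatment is untested, so raise E by expressing tagged CDK9-AS in the knock-in. Confirm the increase by immunoblot. Because E counts only partnered kinase, also confirm that cyclin T1 coprecipitates.

Support across kinases is thin, so check for stronger specific labeling by blot before remapping. Fit the matrix once known substrates appear, using reproducible sites absent from negative controls and cross-checked against inhibition at endogenous kinase levels.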